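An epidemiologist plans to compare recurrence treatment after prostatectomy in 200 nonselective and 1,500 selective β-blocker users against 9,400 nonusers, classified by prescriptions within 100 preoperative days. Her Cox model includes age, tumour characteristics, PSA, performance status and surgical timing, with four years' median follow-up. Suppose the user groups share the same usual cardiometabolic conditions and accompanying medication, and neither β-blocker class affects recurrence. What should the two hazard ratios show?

A Cox model compares each user group's rate of recurrence treatment with that of otherwise similar nonusers. An omitted factor distorts that comparison only to the extent that it both differs between groups and affects the outcome.

Aspirin, statins and metformin will be commoner among β-blocker users, so could their effects be credited to β-blockers? None has an established large effect on recurrence after prostatectomy. As a rough illustration, a drug that cut recurrence by 10% and was taken by 60% of users against 20% of nonusers would move the hazard ratio only to about 0.96. Because both user groups share these medications, it would also move both ratios equally and could not create an advantage for one class.

Both hazard ratios should therefore be near 1 and agree within sampling error. If about a quarter of men have events, rough 95% intervals around 1 would be 0.75 to 1.3 for nonselective users and 0.9 to 1.1 for the larger selective group.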